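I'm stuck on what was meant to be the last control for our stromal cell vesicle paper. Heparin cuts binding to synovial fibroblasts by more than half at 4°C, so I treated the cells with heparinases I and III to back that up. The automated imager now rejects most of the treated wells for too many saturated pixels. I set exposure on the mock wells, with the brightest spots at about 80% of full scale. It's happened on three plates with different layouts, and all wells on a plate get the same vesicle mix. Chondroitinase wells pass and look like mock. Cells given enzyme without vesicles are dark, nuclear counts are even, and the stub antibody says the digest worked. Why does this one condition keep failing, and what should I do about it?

The treated wells are most likely failing because heparinase really increases vesicle binding. With mock spots at 80% of full scale, a rise of only 25% saturates them, and your controls argue against plate position, enzyme fluorescence, cell loss and a failed digest.

This can fit your heparin result. Heparin is more highly sulfated and can coat vesicles and block their attachment to other partners, while the cells' own heparan sulfate acts as a barrier, perhaps by repelling vesicles or covering binding sites. On fibroblasts, removing it can raise binding two- to threefold. In some other systems it helps attachment, so confirm the direction with your vesicles and cells.

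First recover the rejected images, since excluding them discards your strongest signal, and treat their intensities as lower limits. Reimage every condition at about a quarter of the exposure, or repeat a plate, putting the brightest treated spots near half scale. Compare total signal per cell, spot number, brightness and location.

- More signal across the cell surface, my best bet, suggests that digestion removes a barrier. Confirm it with an enzyme dose series.
- Fewer, brighter spots with a similar total indicate clustering. Wash more thoroughly after digestion, keep everything cold, and report integrated intensity.
- Signal between cells or along fibrils suggests exposed matrix or plastic. Use a membrane mask and fibronectin stain, and include cell-free wells.

On the next plate, run mock, active and heat-inactivated enzyme, each with and without heparin. A rise with inactive enzyme points to the preparation or its carrier, so change supplier. If heparin still inhibits on digested cells, it is probably blocking something other than binding to cellular heparan sulfate. EXT1 knockdown is a good independent check if the enzyme results stay ambiguous.

For the paper, keep the statement that heparin inhibits binding, but drop any claim that heparan sulfate is the receptor for now. If the increase holds in unsaturated images, report it as a finding.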